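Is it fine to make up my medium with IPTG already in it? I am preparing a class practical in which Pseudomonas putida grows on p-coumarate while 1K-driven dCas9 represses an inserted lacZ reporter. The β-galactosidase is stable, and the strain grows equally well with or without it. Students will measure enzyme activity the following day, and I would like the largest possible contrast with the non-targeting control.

Yes, put it in the medium. The case for adding IPTG later comes from knocking down pcaIJ, which these bacteria need to feed on p-coumarate. With that target, waiting until exponential growth starts gives more β-ketoadipate and a deeper dip in growth rate. You say that your cells grow equally well whatever their LacZ level, so those with weak repression cannot gain ground by outgrowing the rest.

Your contrast depends mostly on how many divisions occur after transcription is blocked. Enzyme made beforehand stays active and is shared among daughter cells, so deep knockdown takes upward of six doublings. A late addition would leave more old enzyme for the students to detect.

Dilute the starter enough to permit at least a 128-fold increase, which is seven doublings, and allow time for the lag on p-coumarate. Treat the non-targeting strain identically, keep an uninduced culture for reference, and have the class normalize activity to cell density. Make up the medium with 0.25 mM IPTG and inoculate straight into it.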